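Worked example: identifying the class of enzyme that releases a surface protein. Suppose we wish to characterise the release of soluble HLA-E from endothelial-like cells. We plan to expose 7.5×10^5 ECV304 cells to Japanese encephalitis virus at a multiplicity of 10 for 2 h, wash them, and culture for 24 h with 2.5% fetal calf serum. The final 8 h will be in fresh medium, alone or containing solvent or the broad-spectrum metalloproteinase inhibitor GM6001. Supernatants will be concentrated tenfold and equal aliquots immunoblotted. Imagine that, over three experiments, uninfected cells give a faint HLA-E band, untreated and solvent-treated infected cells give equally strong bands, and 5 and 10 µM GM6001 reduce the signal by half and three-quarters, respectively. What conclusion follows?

GM6001 is a hydroxamate that binds the catalytic zinc of matrix metalloproteinases and many ADAMs, enzymes that release surface proteins by cutting them near the membrane. It acts quickly, and 5 to 10 µM is an ordinary range for inhibiting shedding in culture. Because the medium is replaced when the drug is added, each band represents HLA-E released during the same final 8 h.

The faint band from uninfected cells and the strong band from infected cells show that infection increases release. Solvent leaves the signal unchanged, so we can attribute the reduction to GM6001, and that reduction grows with dose.

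Could the drug instead lower the signal by suppressing the virus or killing cells? It is added only after 16 h of culture, following a multiplicity high enough to infect essentially all susceptible cells. Entry and much of the replication have thus already occurred equally in all infected groups. The viral protease is a serine protease, which GM6001 does not target. For toxicity to explain the result, a large share of the cells would have to stop releasing protein early in an 8 h exposure to concentrations that cultured cells generally tolerate for much longer. Dying cells would also tend to spill HLA-E into the medium. Neither route is a plausible explanation for a 75% fall, whereas direct inhibition of shedding predicts it readily.

We conclude that most of the soluble HLA-E release from infected ECV304 cells depends on metalloproteinase activity, consistent with cleavage from the cell surface. The remaining quarter may simply reflect incomplete inhibition. As GM6001 is broad-spectrum, the result identifies the enzyme class, which was our aim, without singling out a particular MMP or ADAM.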